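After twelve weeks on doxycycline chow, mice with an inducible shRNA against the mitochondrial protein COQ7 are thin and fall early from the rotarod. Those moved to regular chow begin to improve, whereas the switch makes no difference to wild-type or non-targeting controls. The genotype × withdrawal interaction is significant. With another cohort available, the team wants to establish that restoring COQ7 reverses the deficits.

**1. Does the interaction establish rescue by COQ7?**

No. The switch both releases the knockdown and removes an inhibitor of mitochondrial translation. Deficient mice may suffer from a doxycycline dose that healthy mice tolerate. Neither control shares that vulnerability, so drug relief and protein rescue predict the same interaction. Protein can also remain far below normal for weeks after withdrawal.

**2. What should the team do with the next cohort?**

The essential change is to restore COQ7 while leaving doxycycline unchanged.

- Recode the cDNA so that the shRNA cannot silence it, and package it in an AAV that reaches the affected cells.
- Pilot several doses, aiming for near-normal expression. Check the heart, since an intravenous dose sufficient for the brain can overload it dangerously.
- Once deficits appear, randomize knockdown mice, balanced for performance, to restoring or empty vector. Keep both on doxycycline, and make this the primary comparison.
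- Include a withdrawal group, doxycycline-fed controls without knockdown, and uninduced transgenic mice. Give some healthy mice the vector to reveal toxicity.
- Track weight and rotarod performance for about twelve weeks. Measure COQ7 in nervous tissue, heart and muscle at baseline, in early recovery and at the end, along with neuron counts and a downstream marker such as coenzyme Q.

**3. What would the outcomes mean?**

Improvement with the vector despite continued doxycycline supports rescue by COQ7. Improvement only after withdrawal, particularly before protein returns, suggests that the drug contributes to the illness. However, small protein gains might suffice for recovery, and a vector can fail through poor delivery, excessive expression or earlier neuron loss, so examine each possibility.

The evidence for selective drug harm is narrow, and findings differ among laboratories. The team can test it directly by comparing mice made COQ7-deficient by another method on and off doxycycline.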